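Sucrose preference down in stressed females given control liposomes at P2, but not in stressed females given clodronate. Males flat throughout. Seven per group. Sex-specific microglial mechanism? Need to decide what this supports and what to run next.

This is a promising hint that neonatal microglia contribute to the stress effect in liposome-treated females, but it doesn't yet establish sex specificity or an effect of stress alone. I'd replicate before chasing a mechanism.

A significant drop in one group and none in another doesn't show that their responses differ, and seven per group gives little power for interactions. The males also had no deficit to rescue, so they may simply be less sensitive to this stressor or assay.

I'd proceed in this order:

1. Reanalyze with stress, treatment and sex as interacting factors and litter as a random effect. Protection rests on the stress by treatment interaction in females, and sex specificity on the three-way interaction. Check that clodronate didn't lower unstressed preference, which could mimic protection.

2. Inspect sucrose intake, water intake and body weight, plotted by litter. One leaky bottle or unusual litter could drive this result, and clodronate can affect growth.

3. Repeat with both sexes, stressed and unstressed, given clodronate, control liposomes, saline or no injection. Control liposomes can alter newborn microglia, so clodronate might be preventing a deficit that needs both stress and this second challenge. A similar deficit in all three controls supports stress alone, one only with liposomes suggests the vehicle contributes, and one in both injected controls only implicates the procedure. Budget for roughly 10 to 12 litters per rearing condition, splitting treatments within litters, then refine that by simulating power for a smaller effect than you saw. If resources are tight, run females alone and drop the sex claim.

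4. Keep sucrose preference as the primary outcome. A typical setup is 1% sucrose for 48 hours after two-bottle habituation, swapping sides halfway. Add a splash or social reward test to see whether the effect generalizes or appears in males.

5. Collect littermates of both sexes about three days after injection and at the end of stress for Iba1 and P2RY12 counts. Unequal depletion or repopulation could explain an apparent sex difference.

If protection replicates, confirm it with a CSF1R inhibitor and a later depletion window to test timing. Both drugs also affect other macrophages, so check CD206-positive border cells before crediting microglia alone.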